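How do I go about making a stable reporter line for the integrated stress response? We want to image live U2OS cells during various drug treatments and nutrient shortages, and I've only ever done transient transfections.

I'd use lentivirus to introduce an ATF4 translational reporter, in which the ATF4 5' leader, with its upstream open reading frames, controls a fast-maturing nuclear fluorescent protein. Addgene has suitable constructs. Include a constitutive second color on a separate transcript for tracking nuclei and spotting general expression changes.

Once you have biosafety approval, transfect HEK293T cells with the reporter, psPAX2 and pMD2.G at 4:3:1 by mass, using about 10 µg total per 10 cm dish. Collect medium at 48 and 72 hours, filter at 0.45 µm, and add a dilution series to U2OS with 8 µg/ml polybrene. Keep a well with under 30% infected, so most cells carry one copy. After 48 hours, select, typically with 1 to 2 µg/ml puromycin, until uninfected controls die. Freeze the pool early, and allow about a month overall.

Validate with 100 to 300 nM thapsigargin for 6 to 16 hours, checking that 200 nM ISRIB reduces the signal and that endogenous ATF4 agrees. Sort or clone only if the pool is too variable. If virus is inconvenient, piggyBac needs just a cotransfection with transposase followed by selection.

For amino acid starvation, use dialyzed serum, since ordinary serum supplies amino acids. Image every 15 to 30 minutes at low light, always including untreated cells, because phototoxicity and spent medium can both activate the reporter.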